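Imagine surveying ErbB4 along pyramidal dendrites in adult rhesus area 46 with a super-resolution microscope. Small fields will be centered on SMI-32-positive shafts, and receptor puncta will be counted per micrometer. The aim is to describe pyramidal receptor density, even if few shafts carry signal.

Each shaft is selected for its neurofilament staining. Here that staining also occurs on some large multipolar ErbB4 cells, likely interneurons but possibly atypical or obliquely sectioned excitatory neurons. The few positive shafts could therefore all be theirs, and finer resolution cannot reveal a parent cell outside the field. It follows that identity needs separate evidence. Try tracing each shaft in wider confocal stacks to a pyramidal soma with a dominant apical dendrite, and test ErbB4 against neurogranin in other sections. Call the density pyramidal only if both support it.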